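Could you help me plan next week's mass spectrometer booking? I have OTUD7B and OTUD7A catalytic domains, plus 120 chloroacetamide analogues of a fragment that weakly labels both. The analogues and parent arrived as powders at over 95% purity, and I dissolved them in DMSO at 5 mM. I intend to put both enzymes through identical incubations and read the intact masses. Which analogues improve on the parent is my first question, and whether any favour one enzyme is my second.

Your plan to treat both enzymes identically is sound. This pair can need different handling when the compounds are crude activated-ester couplings quenched with hydroxylamine, because the carried-over quencher can cost OTUD7B its MS signal even where OTUD7A tolerates it. Your stocks are pure powders in DMSO. They need no quench and bring no hydroxylamine, so you can go straight to the screen.

1. Prepare each enzyme at the same concentration, between 0.5 and 1 µM, in 25 mM HEPES pH 7.5 with 50 mM NaCl. Make your usual first injection to confirm its mass.
2. Dilute the stocks a hundredfold into the protein solutions, giving 50 µM compound and 1% DMSO. Put the parent at 50 µM and a matching DMSO control on each plate.
3. Hold the plates for 24 hours at 4 °C. Stagger the additions if the injection queue would otherwise give some wells much longer to react.
4. Acquire and deconvolute the spectra. The expected adduct adds the compound's mass minus about 36.5 Da, because HCl is lost. Calculate percentage labelling as 100 times that adduct's intensity divided by the summed intensities of unmodified and modified protein.
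5. Keep analogues whose single adduct exceeds the parent's on the same enzyme. Drop any that attach twice or more.
6. Rank the remainder for each enzyme and repeat the leaders from fresh solutions. You already have purified material, so no resynthesis is needed for confirmation.

Because the conditions match, a reproducible difference between the enzymes is a reasonable lead for your second question. It does not tell you what else a compound labels, and an improvement over the parent may come merely from higher reactivity or lipophilicity. Take the most promising analogues into competitive profiling in lysate before describing them as selective.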